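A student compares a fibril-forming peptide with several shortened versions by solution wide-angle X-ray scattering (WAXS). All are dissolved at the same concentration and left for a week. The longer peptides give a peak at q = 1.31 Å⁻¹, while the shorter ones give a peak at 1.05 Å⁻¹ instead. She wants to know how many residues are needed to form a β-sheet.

**1. Do these patterns establish the minimum length?**

No. From d = 2π/q, the spacings are 4.8 and 6.0 Å, which shows that packing changes. Reflections depend on the whole lattice, so obliquely packed strands can remain 4.8 Å apart without giving that peak. Counting only peptides that show it could overestimate the minimum length.

**2. What could the 6.0 Å spacing be?**

It could be the distance between stacked β-sheets, even though it falls below the familiar 8–12 Å. This assignment rests on analogy with a few peptide families, and testing it requires diffraction from aligned samples. The peak alone does not prove β-structure.

**3. How should she decide which peptides form sheets?**

She should remove trifluoroacetate and record amide I infrared spectra in D₂O, matching the X-ray samples in concentration, acidity, counterion and age. She should also look for fibrils by cryo-electron microscopy and small-angle scattering. A strong, narrow band near 1620 cm⁻¹ together with fibrils supports reporting differently packed β-sheets. If the band is absent, she should consider other conformations.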